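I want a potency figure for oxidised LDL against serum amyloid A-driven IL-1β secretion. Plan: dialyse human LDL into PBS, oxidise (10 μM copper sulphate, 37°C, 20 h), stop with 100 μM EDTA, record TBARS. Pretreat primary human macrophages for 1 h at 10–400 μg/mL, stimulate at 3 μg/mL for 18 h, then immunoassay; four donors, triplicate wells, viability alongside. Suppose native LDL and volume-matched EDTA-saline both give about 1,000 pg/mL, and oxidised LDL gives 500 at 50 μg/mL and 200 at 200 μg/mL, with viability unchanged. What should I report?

EDTA stops the oxidation but removes nothing, so the cells receive copper, chelator and soluble oxidation products along with the lipoprotein, and the EDTA-saline control contains no copper. Assuming a stock of roughly 1 mg/mL, the 50 μg/mL dose carries about 0.5 μM copper and 5 μM EDTA, rising to 2 and 20 μM at 200 μg/mL. Copper would need to halve secretion at submicromolar concentration while tightly chelated, which is unlikely. The EDTA is too dilute to deplete the medium's calcium or magnesium, and its control shows no effect.

Copper oxidation also determines what the material is. Twenty hours produces extensively modified LDL containing aldehydes, oxysterols and lysophospholipids, and milder or enzymatic oxidation could give a different potency. That limits how widely the figure applies without making it wrong for this preparation. TBARS describes the batch only partly, so the oxidation conditions should accompany it.

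The lipoprotein could also bind serum amyloid A and reduce the amount available to the cells. Inactive native LDL argues against general sequestration, although oxidation could change binding. Even then, the suppression would be real, and only its mechanism would differ.

The result to report is that copper-oxidised LDL inhibited serum amyloid A-induced IL-1β secretion with an IC50 of approximately 50 μg/mL, reaching 80% inhibition at 200 μg/mL, with no loss of viability and no inhibition by native LDL. Those two points fit a simple inhibition curve with a slope near one, but the final figure should come from fitting the full range for each donor and giving the geometric mean with its confidence interval. The report should state whether concentrations refer to LDL protein, along with the TBARS value, the medium's serum content, the 1 h pretreatment and the 3 μg/mL, 18 h stimulus.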